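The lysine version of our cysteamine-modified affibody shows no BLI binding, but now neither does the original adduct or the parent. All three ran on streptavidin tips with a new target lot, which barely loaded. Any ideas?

The new target lot is the likely culprit, since it barely loaded and even the parent fails. You can't conclude anything about the lysine variant yet.

Most likely it is poorly biotinylated or contains free biotin, though it could also be more dilute than labelled. Check that you received the biotinylated version, then load the old lot or another biotinylated protein on fresh tips. If that fails too, replace the tips.

Also try that control on a tip already exposed to the new lot. Blocked loading means free biotin, so desalt the target. Normal loading means you should check its concentration and rebiotinylate.

Once you get roughly 0.5 to 1 nm of loading, confirm parent binding and rerun all three. Failing that, capture the target through another tag or request a replacement.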